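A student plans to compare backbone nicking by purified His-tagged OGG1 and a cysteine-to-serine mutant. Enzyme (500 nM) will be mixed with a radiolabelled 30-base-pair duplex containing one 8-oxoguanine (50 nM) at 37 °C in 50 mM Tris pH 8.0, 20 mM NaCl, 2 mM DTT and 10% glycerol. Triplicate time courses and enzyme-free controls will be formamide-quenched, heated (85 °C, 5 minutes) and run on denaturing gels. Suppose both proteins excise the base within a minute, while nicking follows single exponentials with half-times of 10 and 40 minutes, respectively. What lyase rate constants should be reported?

From the duplex's point of view, the first minute brings a tenfold excess of OGG1 and the loss of its damaged base. It then waits as an abasic intermediate until β-elimination breaks the backbone. Excision is at least ten times faster than nicking, so this wait dominates the single-turnover time course.

One concern is whether the intermediate spends that time bound to enzyme. If the mutant held it weakly, incomplete occupancy would look like slow chemistry. Explaining a fourfold difference this way requires about 25% occupancy, or a dissociation constant near 1.5 µM. OGG1 normally holds its abasic product with roughly nanomolar affinity, and 20 mM NaCl favours binding. Even a constant of 20 nM would give about 96% occupancy. A substitution that preserves rapid excision is unlikely to weaken binding enough to matter.

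At the quench, the DNA loses its enzyme and faces five minutes at 85 °C. Some surviving abasic sites may break, and the enzyme-free controls cannot reveal this because their 8-oxoguanine remains in place. However, wholesale thermal cleavage would make both proteins appear to finish nicking within a minute, which they do not. Partial cleavage affects the same fraction of remaining abasic sites in every identically treated aliquot. It therefore raises the intercept and reduces the amplitude without changing the exponential rate constant. Spontaneous cleavage during incubation at 37 °C is far too slow to compete with either half-time.

The rate constants therefore follow from k = ln 2 divided by the half-time, with the intercept allowed to float in the fit. The student should report single-turnover lyase constants of about 0.069 per minute for wild-type OGG1 and 0.017 per minute for the mutant, a fourfold reduction under these conditions.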